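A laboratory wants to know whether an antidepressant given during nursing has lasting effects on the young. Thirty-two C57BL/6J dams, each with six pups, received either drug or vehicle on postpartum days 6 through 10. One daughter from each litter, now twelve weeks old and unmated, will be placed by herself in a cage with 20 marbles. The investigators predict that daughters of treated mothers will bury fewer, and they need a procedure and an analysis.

A burying count can reveal a decrease only when control animals bury enough for the count to fall. That requirement fails in lactating C57BL/6J dams tested with their pups, which cover about one marble in 20 whether the cage is familiar or new. Such dams have to be separated from their litters before a reduction can be measured.

Here the mothers received the drug, but the animals being tested are their unmated adult daughters. They are not lactating and have no pups, so the ordinary procedure applies. Controls can reasonably be expected to bury around half the marbles.

Prepare a clean cage with 5 cm of level sawdust for each mouse, and test both groups in random order at the same time of day. Allow 30 minutes of acclimation, then set out 20 evenly spaced marbles. After 20 minutes, remove the mouse gently. Have someone who does not know the treatments count the marbles that are at least two-thirds covered.

Confirm, as in any burying experiment, that the control mean lies well above zero. Then report the difference between group means with its 95% confidence interval, using Welch's t test if the counts are reasonably symmetric. Because each litter supplies one daughter, each mouse is an independent observation. For 80% power, the number needed per group is about 16 × (SD / expected difference)², so the 16 available can detect a difference of about one standard deviation.

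Finally, compare the groups on activity and rotarod performance, since a sluggish or poorly coordinated mouse may also leave marbles uncovered. If movement is similar and daughters of treated dams bury fewer, conclude that maternal treatment reduced burying in adult female offspring. If the groups bury similar numbers, use the confidence interval to state how large a reduction remains plausible.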